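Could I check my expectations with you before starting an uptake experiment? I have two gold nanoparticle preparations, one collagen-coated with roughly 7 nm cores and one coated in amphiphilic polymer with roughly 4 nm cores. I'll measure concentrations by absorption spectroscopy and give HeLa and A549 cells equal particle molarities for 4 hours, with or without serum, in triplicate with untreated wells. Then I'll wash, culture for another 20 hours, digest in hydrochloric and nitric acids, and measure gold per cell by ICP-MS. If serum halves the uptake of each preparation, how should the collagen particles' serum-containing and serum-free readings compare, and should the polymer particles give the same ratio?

I start from what ICP-MS measures, which is the number of particles retained per cell multiplied by the gold in each particle. A 7 nm core holds about (7/4)³, or 5.4 times, as much gold as a 4 nm core, so equal particle uptake would make the collagen preparation look much better. Does that affect your comparison? Each serum ratio compares a preparation with itself, so gold per particle cancels, as does any constant error in its extinction coefficient. Serum would have to select substantially different core sizes within one preparation to upset this, which seems unlikely with reasonably narrow distributions.

Next I consider the 20 hours after washing. Division dilutes gold per cell, and some particles may be exported. To erase a twofold difference, serum-exposed cells would have to lose or dilute their gold half as much as the others. Four hours without serum should change subsequent growth only modestly in these lines, provided all wells then receive the same complete medium. Your cell counts will show any appreciable difference.

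I therefore expect the collagen particles' serum-containing reading to be about half their serum-free reading, after subtracting untreated-well background. The polymer particles should give the same ratio, about 0.5, in both cell lines, even if their absolute gold readings are very different. Only if you compare particle numbers between preparations do you need to divide by gold per particle, roughly 3.5 attograms for 7 nm cores and 0.65 attograms for 4 nm cores.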